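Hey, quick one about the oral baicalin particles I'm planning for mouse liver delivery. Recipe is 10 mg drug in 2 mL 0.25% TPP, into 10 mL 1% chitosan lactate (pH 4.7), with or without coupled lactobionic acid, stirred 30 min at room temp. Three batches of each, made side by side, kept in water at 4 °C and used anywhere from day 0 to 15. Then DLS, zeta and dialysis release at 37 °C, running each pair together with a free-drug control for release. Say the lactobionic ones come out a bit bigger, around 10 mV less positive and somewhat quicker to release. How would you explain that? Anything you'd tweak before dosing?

These particles form when negatively charged TPP bridges protonated amines on chitosan, and the leftover amines give them their positive zeta potential. Coupling lactobionic acid converts some of those amines into neutral amides carrying bulky, hydrophilic sugars. You get less charge, fewer crosslinking sites and a looser, wetter network.

That accounts for all three observations. Fewer free amines and some surface shielding lower the zeta potential, swelling and the sugar layer increase the hydrodynamic size, and baicalin diffuses out more easily. Your free-drug control will show how much of the release time belongs to the dialysis membrane itself.

I did wonder about the 0–15 days in the fridge, since chitosan particles can swell or leak with time. But each pair is made and measured together, so shared ageing drops out of the comparison. Storage would have to affect the coupled particles much more to create this pattern, and two weeks in cold water is mild treatment for differences the chemistry already predicts. I'd keep your schedule.

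For dosing, match the groups on measured baicalin content and keep using paired batches. If your release medium is near neutral, a gastric-pH step would help you anticipate oral behaviour. I wouldn't change the recipe to erase these differences, because they're what you'd expect from successful coupling.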